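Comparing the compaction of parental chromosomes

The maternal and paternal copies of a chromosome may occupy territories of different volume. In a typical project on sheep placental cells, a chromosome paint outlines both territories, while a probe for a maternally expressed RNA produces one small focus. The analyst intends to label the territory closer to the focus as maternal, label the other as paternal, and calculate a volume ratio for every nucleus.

The ratio is only as reliable as the parental labels. Released RNA can form a compact focus elsewhere in the nucleus, even nearer the other homologue, and swapped labels can conceal a real difference. Evidence for such displacement is narrow, and being noncoding does not predict it, so each transcript needs testing in the tissue concerned.

Perform sequential RNA and DNA FISH on 3D-preserved cells, with an RNase control. Develop the biotinylated probe for the RNA with tyramide before repermeabilizing, denaturing and hybridizing a differently coloured locus probe. For nuclei displaying both alleles, obtain the separation between the focus centre and the nearest locus centre as d = √(Δx² + Δy² + Δz²). Tabulate these distances and the share within a cutoff suited to the optics, such as 1 µm.

Assign parentage only if foci consistently adjoin a locus. Otherwise, substitute a validated transcript from a tightly linked gene whose imprinting is independently known. A paternally expressed tag identifies the paternal territory, leaving the other presumably maternal. Volume ratios can then be calculated.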